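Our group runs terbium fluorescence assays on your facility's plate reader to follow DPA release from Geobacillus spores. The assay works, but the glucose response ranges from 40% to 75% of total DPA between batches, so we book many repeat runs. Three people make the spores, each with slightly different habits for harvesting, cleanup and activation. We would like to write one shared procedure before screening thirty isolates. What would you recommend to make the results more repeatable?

I'd standardise activation and cleanup together first, since they can strongly affect the glucose response, then harvest age. To check, have all three people activate and assay one batch their own way. If the spread reappears, activation or assay handling is responsible. Otherwise, look at spore production.

For the shared procedure:

1. Start from frozen stocks, with one medium lot and fixed plate volume and temperature, because sporulation conditions affect germination.
2. Harvest at a set time, say day five, requiring mostly free spores.
3. Wash five times in cold water at 10,000 g for 10 minutes. Require 95% phase-bright spores, adding a density gradient for all preps if necessary.
4. Store in water at 4 °C and use within a fixed window, such as one to four weeks.
5. Compare 0, 15 and 30 minutes at 100 °C once, then fix the time, volume, cooling and delay before reading. Specify no ethanol cleanup before heating. Ethanol (50%, one hour, 25 °C) is an alternative activation, and following it with heat can almost abolish the glucose response, making a responsive isolate look negative. This may vary by strain, so check any ethanol-cleaned stocks heated and unheated.
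6. Fix spore OD, buffer, glucose and terbium concentrations, and preheat the reader. Avoid phosphate, which interferes with terbium.
7. Run triplicates with glucose-free wells, a reference batch and an autoclaved total DPA sample for each prep.

Before screening, have each person make a batch, aiming for agreement within ten percentage points. Then test at least two independent preps per isolate, both activated and unactivated, since their optima may differ.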